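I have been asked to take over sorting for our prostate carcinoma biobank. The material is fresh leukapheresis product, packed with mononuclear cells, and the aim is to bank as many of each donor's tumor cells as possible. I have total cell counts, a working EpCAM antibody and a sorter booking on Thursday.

Most people would start by dumping everything CD45-positive. That could cost me tumor cells, since some bear CD45, possibly borrowed from leukocyte vesicles. I will flag white cells with pooled CD3, CD14, CD16, CD19, CD20 and CD56, then bank lineage-negative, EpCAM-positive cells as separate CD45-positive and CD45-negative fractions. Because tumor cells can display CD3, CD14 or CD16 too, lineage-positive, EpCAM-positive events get a third tube, pending imaging and ideally copy-number profiling. I don't know the gain in apheresis material, so I will verify cells from each fraction.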